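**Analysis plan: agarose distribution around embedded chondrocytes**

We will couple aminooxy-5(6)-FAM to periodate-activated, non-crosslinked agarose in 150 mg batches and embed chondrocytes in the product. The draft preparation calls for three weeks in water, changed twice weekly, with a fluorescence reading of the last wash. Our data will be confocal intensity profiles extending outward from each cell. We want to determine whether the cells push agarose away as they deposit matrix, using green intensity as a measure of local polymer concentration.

**Condition for analysis.** Intensity represents polymer only if the dye stays with it, so each batch must pass a mobility test in the recast gel. The last wash reading will not qualify a batch, because a solid that releases dye slowly can give a faint wash while holding plenty. After three weeks in occasionally changed water, roughly a fifth of FAM fluorescence can remain mobile. That figure rests on thin evidence and will not be used as a correction factor.

**Purification.** We will replace the long soak with the following procedure, allowing about three days and over 550 mL acetone per batch. All steps will be kept because it is not established which matters most.

1. Rinse the agarose with about 100 mL water, 150 mL acetone and 5 mL DMSO.
2. Dissolve it in 20 mL DMSO for 90 minutes.
3. Add acetone until the agarose precipitates.
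4. Rinse with about 100 mL acetone, then soak overnight in 200 mL acetone.
5. Rinse with 50 mL water followed by 100 mL acetone.
6. Air-dry for two days, protected from light.

**Mobility measurement.** We will measure fluorescence recovery after photobleaching in a recast 1.5% gel covered with chondrocyte medium. Three 10 µm spots will be bleached about 100 µm above the coverslip. Each will be recorded for 500 seconds, and one for up to two hours. A gel spiked with free FAM must recover under identical settings, showing that the measurement can detect movement.

**Interpretation.** A batch passes if its spots bleach well and stay dark. We will describe its dye as immobile, without claiming that this proves covalent attachment. A batch that recovers will receive a second cycle as the first attempted remedy and will then be retested. Only passing batches will be seeded with cells and used for the intensity profiles.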